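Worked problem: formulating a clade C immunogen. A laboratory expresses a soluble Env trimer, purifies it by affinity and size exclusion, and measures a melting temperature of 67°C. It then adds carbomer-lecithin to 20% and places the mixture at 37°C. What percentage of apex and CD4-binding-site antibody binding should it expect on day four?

Most people start from stability in buffer, subtract something for the adjuvant, and let the CD4-binding site outlast the apex. The better prediction is no detectable binding at either site. Carbomer-lecithin can eliminate both together within three days in unfixed trimers, despite a high melting temperature. Retention of about half after a week belongs to saponin formulations. Because few trimers have been characterized, verify this by sampling at 0, 2, 6, 12, 24, 48 and 72 hours, comparing each antibody with its own untreated starting response and running native gels alongside.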